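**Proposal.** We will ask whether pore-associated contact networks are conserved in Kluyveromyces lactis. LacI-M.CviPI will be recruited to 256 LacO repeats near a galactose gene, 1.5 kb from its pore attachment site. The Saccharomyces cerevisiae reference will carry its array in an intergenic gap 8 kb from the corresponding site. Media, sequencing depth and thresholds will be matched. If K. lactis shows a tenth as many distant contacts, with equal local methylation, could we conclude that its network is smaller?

**Review.** Along with the species, this comparison changes the length of the link between the measuring tool and a stationary structure. A tool that must bump into its targets probably finds fewer when that link is short, because it ranges over a smaller volume. Any group measured on the shorter link can then look impoverished.

In this proposal that group is K. lactis, whose array is only 1.5 kb from the pore. The likely bias runs in the same direction as your proposed conclusion, so a cloning decision could be published as evolutionary divergence. Equal local methylation offers no protection, as local signal can persist when long-range sensitivity is poor.

In S. cerevisiae itself, viewpoints within about 3 kb of a pore site register several-fold to over tenfold fewer distant contacts than those at 6–9 kb. Whether K. lactis behaves likewise is unknown, but an effect of that size could explain your entire difference. I recommend a near array, at about 2 kb, and an offset array, at 7–9 kb, in each species, measuring to the closest attachment on either flank. If position is responsible, the offset K. lactis strain should close much of the gap. Argue for a smaller network at this locus only if the deficit persists between the offset strains.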